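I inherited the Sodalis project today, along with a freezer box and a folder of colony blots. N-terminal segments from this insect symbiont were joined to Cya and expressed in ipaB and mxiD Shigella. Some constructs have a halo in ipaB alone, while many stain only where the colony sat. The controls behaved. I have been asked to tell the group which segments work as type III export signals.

I can accept the ipaB-only halos. Can I reject the rest? Staining tells me they are expressed, but secreted fusions often leave no halo. Every one therefore needs a liquid test, however blank its surroundings.

I will spin down exponential cultures of both strains, concentrate the supernatants about 25-fold relative to the pellets, and blot for Cya. For each construct, I need cAMP receptor protein confined to the pellet to rule out lysis, and IpaD in the ipaB supernatant to confirm working export.

Could concentration fool me? It could if a fusion is very abundant, so I will calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, with c as the supernatant-to-pellet ratio of culture volumes loaded. Lacking a validated threshold, I need known secreted and non-secreted fusions alongside.

A clear share exported only by ipaB will count as a signal. Absence despite expression, or a trace despite heavy expression, will count as no signal. Failed expression, failed controls or mxiD release will leave the question open. I will note the assay behind each answer.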